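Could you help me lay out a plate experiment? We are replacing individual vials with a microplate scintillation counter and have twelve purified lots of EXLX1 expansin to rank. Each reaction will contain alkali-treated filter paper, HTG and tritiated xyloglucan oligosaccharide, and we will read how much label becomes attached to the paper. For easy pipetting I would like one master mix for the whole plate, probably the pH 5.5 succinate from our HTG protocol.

Settle the pH before committing to that mix. At pH 5.5 HTG works best but barely responds to expansin, so good and bad lots could read alike on any counter. Expect the clearest response at pH 4.5 and a moderate one at 6 to 6.8. This pattern has limited support, so make your first plate a check.

1. Prepare mixes for pH 4.5, 5.5, 6 and 6.8, containing HTG, 0.45 M sodium succinate, 0.1% bovine serum albumin (BSA) and 1 kBq of oligosaccharide per 10 µl. Phosphate from the samples shifts the pH, so adjust the succinate using scaled-up mock reactions.
2. Wet 20 mg portions of washed paper with 20 µl of phosphate-buffered saline, with or without 600 ng of fresh expansin. Use triplicates and inactive-HTG blanks at each pH.
3. Add 10 µl of mix, seal tightly and incubate for 24 hours at 22°C, within HTG's linear range. Stop with 30% formic acid.
4. Move the papers to individual vessels that withstand hot alkali, and wear face protection. Wash in 6 M NaOH for 12 hours at 20°C, then in 6 M NaOH for one hour at 100°C, then in running water overnight.
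5. Count the papers in a counting plate, subtract blanks, and divide counts with expansin by counts without it. Adopt the pH with the highest repeatable ratio, provided counts comfortably exceed background.
6. Test all twelve lots at that pH. Read their activities from a reference dose curve on the same plate, since the response may not be linear.

Leave the BSA in throughout. It appears to stop HTG being immobilised on paper, a benefit that any protein in your lots might otherwise supply. Real stimulation increases with dose, withstands additional BSA and vanishes when soluble xyloglucan replaces the paper. Wells with expansin but no HTG should read as background.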